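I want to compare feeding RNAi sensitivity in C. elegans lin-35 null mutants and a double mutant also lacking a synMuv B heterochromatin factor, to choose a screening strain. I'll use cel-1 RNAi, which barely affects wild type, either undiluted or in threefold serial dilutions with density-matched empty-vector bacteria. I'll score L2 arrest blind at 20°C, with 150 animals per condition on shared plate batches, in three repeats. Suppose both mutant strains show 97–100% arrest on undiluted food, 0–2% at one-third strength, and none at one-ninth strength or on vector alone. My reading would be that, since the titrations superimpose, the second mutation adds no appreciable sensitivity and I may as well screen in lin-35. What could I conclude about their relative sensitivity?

With about 450 animals per condition, blind scoring and shared plates, your percentages would be well determined. The clean vector controls would exclude background arrest, and matching bacterial density keeps food supply from changing with dose.

What matters next is how tightly those percentages locate each strain's half-arrest dose. Both strains go from almost no arrest to almost complete arrest within a single threefold step, so every point lies on the floor or the ceiling. Curves can agree there while differing in between.

How large a difference could fit? Suppose the double mutant reaches half arrest at 0.45 of full strength and lin-35 at 0.75. With a sharp threshold, which is plausible for developmental arrest and consistent with your numbers, both would give the results you describe. Yet at 0.6 strength, most double mutants would arrest while most lin-35 animals would grow on. Steeper curves could conceal a difference approaching threefold, and more animals at the same doses would not resolve it.

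You could therefore conclude that both half-arrest doses lie between one-third and full strength, and so differ by less than about threefold for cel-1. You could not conclude that the second mutation adds nothing appreciable. In a screen, weak clones near the phenotypic threshold are the reason for using a sensitized strain, and a shift of 1.5- to twofold could turn such misses into hits. The strains may truly be equivalent, but these doses would not show it.

Before choosing, run both side by side at about 0.33, 0.42, 0.5, 0.6, 0.7, 0.85 and full strength, and compare the fitted half-arrest doses within each repeat. Take the double mutant if it consistently arrests at a lower dose, and screen in lin-35 if the curves still coincide through the transition.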